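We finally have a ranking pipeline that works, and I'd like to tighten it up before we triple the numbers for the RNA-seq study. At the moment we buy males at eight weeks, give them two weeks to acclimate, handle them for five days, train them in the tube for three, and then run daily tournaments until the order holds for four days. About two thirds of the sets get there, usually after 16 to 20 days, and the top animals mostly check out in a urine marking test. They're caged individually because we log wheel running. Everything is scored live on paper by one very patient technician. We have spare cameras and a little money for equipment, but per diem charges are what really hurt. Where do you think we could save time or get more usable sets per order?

Your biggest gain is to let ranks form before tube testing. Individually caged males meet only in the tube, so they have little chance to form a hierarchy, which probably explains both the 16 to 20 days and the lost third.

To keep individual wheel logging, run a resident-intruder round robin first to provide territorial experience. Each pair meets once in each male's home cage for 30 to 60 minutes under dim red light, making twelve encounters over about six days. Supervise and stop injurious fights. Then allow at least seven days of tournaments. This may not work in every lab, so check that it saves cage days per usable set. Failing that, overlap handling with acclimation and order 50% extra, but describe tube-only outcomes as competitive success in isolated males.

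Housing each set together saves more per diem, with a quarter as many cages, and established cagemates often reach criterion in about a week. Group them on arrival. Unfamiliar eight-week males can fight, so ask for established cagemates or buy at three to four weeks, and check for wounds.

The catch is wheel logging. If running is just a covariate, record it individually for a week before grouping. If you need it throughout, spend the equipment money on RFID readers at the wheel, checking that they cope with shared running. Avoid isolating grouped mice between ranking and tissue collection, because that alters gene expression.

Either way, fold handling into the second acclimation week, train for two days, and keep your four-day criterion with a cap of about ten days. Pilot four to six sets with urine marking before scaling up, since the new animals won't be directly comparable with your old ones. Put a spare camera over the tube, and enter results in a spreadsheet that flags finished sets.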